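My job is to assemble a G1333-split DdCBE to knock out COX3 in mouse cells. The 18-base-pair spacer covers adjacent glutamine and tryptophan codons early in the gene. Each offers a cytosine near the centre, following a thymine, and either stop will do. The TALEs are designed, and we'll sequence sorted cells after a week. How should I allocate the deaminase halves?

Two different halves give me two orientations, and these prefer different strands, probably owing to how the enzyme lies against the DNA. With a lone target, choosing arbitrarily risks poor editing, because G1333-C should be on the TALE recognizing the strand opposite that cytosine.

That risk requires all my useful cytosines to be on one strand. Here the glutamine target is on the coding, light strand, and the tryptophan target is on the heavy strand. G1333-C on the heavy-strand TALE favours the glutamine stop, while on the light-strand TALE it favours the tryptophan stop. Both choices suit a knockout. I'll use whichever backbones are ready, put G1333-N on the partner, and count reads carrying either stop.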